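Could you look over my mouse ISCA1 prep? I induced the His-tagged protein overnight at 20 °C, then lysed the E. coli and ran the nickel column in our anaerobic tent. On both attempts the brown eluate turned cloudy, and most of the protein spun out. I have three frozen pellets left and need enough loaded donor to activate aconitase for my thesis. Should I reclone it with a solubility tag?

Before recloning, try working outside the tent. Excluding oxygen can cost you this protein, even though it suits the paralog ISCA2. In air, ISCA1 can stay dissolved with close to one transferable [2Fe–2S] per dimer. Not every lab sees this, and buffer may matter, so check with one pellet.

Process half in air and half in the tent, keeping both cold, using the same buffers and eluting with 200 mM imidazole. Promptly scan whatever stays soluble, looking for bands at 320 and 420 nm. Spectra come first because iron content can look healthy after oxygen has changed the cluster or its ligands.

Differing spectra favor the tent, perhaps with another buffer. With matching spectra, pick the larger cluster yield: moles of soluble monomer × occupancy / 2, where occupancy is the lesser of iron and sulfide per monomer. If only the bench half survives, confirm its cluster type against whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.

Return to the tent for activation, supplying DTT and at least four irons per apo-aconitase.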